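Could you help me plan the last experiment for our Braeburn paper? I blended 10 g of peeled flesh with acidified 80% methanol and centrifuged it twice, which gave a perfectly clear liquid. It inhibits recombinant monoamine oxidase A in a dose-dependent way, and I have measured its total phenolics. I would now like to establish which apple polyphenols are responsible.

Most people would start by profiling the phenolics with LC-MS, but that would miss another candidate. Even clear methanolic apple extracts can retain thaumatin-like protein, and this protein fraction itself inhibits monoamine oxidase A.

First run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, and look for a Coomassie band near 33 kDa. If it appears, separate the extract by non-denaturing gel filtration. Assay the protein, the phenolic pools and the starting extract against matched blanks. Then profile the pools that remain active and lack the band.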